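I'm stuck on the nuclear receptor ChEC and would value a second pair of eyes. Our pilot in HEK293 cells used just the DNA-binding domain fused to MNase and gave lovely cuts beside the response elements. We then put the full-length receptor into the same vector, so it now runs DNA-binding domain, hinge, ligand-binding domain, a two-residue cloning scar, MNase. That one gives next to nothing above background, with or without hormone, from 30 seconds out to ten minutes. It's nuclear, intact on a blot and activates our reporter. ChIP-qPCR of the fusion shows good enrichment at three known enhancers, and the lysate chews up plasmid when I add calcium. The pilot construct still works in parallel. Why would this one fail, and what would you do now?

My best bet is geometry. The fusion binds DNA and the nuclease is active, but the ligand-binding domain now holds MNase away from the DNA, and two residues give it almost no reach. Your pilot had no such domain in the way. Bound coregulators may add to the obstruction.

I would do the following:

1. Replace the scar with the established ChEC linker of about 33 residues, keeping its triple FLAG, which supplies part of the reach. That is a yeast default and your receptor may need more, so make a flexible glycine and serine linker of about 40 residues at the same time.
2. In parallel, put MNase at the N terminus with the same 33-residue linker. In your construct this places it beside the DNA-binding domain and leaves helix 12 free, so it is the version I would back. Changing ends can also change which flanks get cut, so check both sides of each element.
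3. Recheck reporter activity, then compare them with the pilot and free nuclear MNase at similar expression, with and without hormone, over your existing time course. Score cleavage by qPCR across the response elements at your three enhancers, normalised to an unbound region, since a bulk gel can miss specific cutting.

Rescue by either design would support the geometry explanation. If neither cuts, the receptor may be leaving DNA during permeabilisation, which crosslinked ChIP would not reveal. Keep hormone in every buffer, shorten the washes, and compare ChIP on cells fixed before and after permeabilisation. If it is being lost, try ChEC after light formaldehyde fixation, or fall back on ChIP-exo for high resolution.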